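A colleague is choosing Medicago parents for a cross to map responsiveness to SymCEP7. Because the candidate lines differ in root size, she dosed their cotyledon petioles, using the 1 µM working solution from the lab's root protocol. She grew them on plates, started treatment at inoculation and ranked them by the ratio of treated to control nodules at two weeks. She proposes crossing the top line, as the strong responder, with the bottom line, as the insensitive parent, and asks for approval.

Nodule number does not rise steadily with the amount of SymCEP7 placed on petioles. In plate-grown Medicago it increases at 10 pM to 10 nM, is indistinguishable from controls at 100 nM, and falls, with a delay, at 1 µM. Roots probably need that high concentration only because their endodermis excludes most of it.

Her bottom line could therefore be highly responsive, while her top line may barely perceive the peptide. The cross could end up mapping tolerance of an overdose, so it should wait.

She should rescreen the candidates against water across a tenfold series from 1 pM to 1 µM, using roughly 24 plants per line and dose. Simply switching to 10 nM is insufficient, since the lines may not share thresholds. Her start time can stay, but she needs an earlier count to reveal delay.

Each dose should be compared separately with that line's own control. After an independent repeat, she can pair a line that gains nodules at low doses with one that nodulates normally but stays flat throughout.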